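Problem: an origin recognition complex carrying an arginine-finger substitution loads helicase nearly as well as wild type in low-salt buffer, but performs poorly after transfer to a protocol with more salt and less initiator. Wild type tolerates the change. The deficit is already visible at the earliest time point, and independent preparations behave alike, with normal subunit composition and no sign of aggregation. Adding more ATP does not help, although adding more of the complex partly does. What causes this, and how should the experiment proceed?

The mutant most likely binds origin DNA more weakly, a defect hidden by low salt and excess ORC. In budding yeast, Orc4-R267A loses ATP-stimulated origin binding under stringent conditions as well as hydrolysis, which explains why more protein helps but more ATP doesn't.

Confirm by gel shift in your buffer, comparing both proteins with ATP, ATPγS and no nucleotide. Then cross both salt levels with an ORC titration (about 5 to 100 nM), alongside wild type, measuring bound ORC and salt-resistant MCM.

- If occupancy falls but loading per bound ORC is normal, binding is responsible. Prebind in low salt, add more ORC, or replace chloride with glutamate.
- If occupancy is normal but loading falls, suspect Cdc6 or MCM recruitment, and titrate Cdc6 in ATPγS.
- If the mutant needs more protein even in low salt, measure its active fraction.

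Compare loading at matched occupancy before attributing anything to hydrolysis, falling back on the original buffer if necessary. Wild type with ATPγS can't replace the mutant for loading, because Cdc6 and MCM are also inhibited.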